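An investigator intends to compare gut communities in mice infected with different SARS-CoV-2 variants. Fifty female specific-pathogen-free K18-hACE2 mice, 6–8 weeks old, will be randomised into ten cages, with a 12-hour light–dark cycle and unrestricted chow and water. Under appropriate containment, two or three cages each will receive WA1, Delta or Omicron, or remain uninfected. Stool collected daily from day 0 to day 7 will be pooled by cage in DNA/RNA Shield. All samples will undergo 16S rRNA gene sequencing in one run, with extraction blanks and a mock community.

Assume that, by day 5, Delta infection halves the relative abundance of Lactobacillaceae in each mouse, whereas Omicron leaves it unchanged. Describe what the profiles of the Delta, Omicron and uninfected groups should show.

Let's start with what goes into each tube. We have about five mice per cage, and their pooled stool gives roughly a weighted average of their communities. If Lactobacillaceae halves in every Delta mouse, it also roughly halves in the pool. Sick mice may contribute fewer pellets, but to erase the fall, the pool would have to shift heavily towards animals that started with much more of the family. Cagemates share microbes through coprophagy, so we wouldn't expect that to happen consistently.

Now, could we mistake a cage difference for a variant effect? Cages can differ twofold in Lactobacillaceae, and with only two or three per group, that could blur a comparison made on day 5 alone. But the mice were randomised, and we have day 0 and daily samples for every cage, so we can follow each against its own baseline. To mimic or cancel the effect, drift would have to be about twofold within five days and line up with treatment across cages. That is less likely than ordinary scatter, whose size the uninfected cages will show us.

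We should also remember that sequencing gives proportions. Our assumption is already stated in relative abundance, and extraction and primer biases should be similar across samples, so the decline should survive measurement at about its true size.

So we expect the Delta cages to fall to about half their starting Lactobacillaceae share by day 5, say from 20% to 10% as an illustration, with other taxa collectively rising to fill the gap. Omicron cages should stay near their own baselines for this family, as should uninfected cages, with some daily fluctuation. We would plot each cage's change from day 0, treating the cage as the unit. The assumption doesn't tell us whether other families change with Omicron, or whether the Delta decline persists to day 7.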